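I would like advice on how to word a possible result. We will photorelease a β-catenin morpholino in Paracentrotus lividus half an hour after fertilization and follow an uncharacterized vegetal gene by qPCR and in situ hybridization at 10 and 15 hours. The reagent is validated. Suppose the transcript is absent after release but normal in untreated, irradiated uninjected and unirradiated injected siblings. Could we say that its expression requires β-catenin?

Yes, you could. Release after fertilization causes trouble when a gene stays unchanged. Skeletogenic transcripts, for example, remain near control levels after a 20-minute release even though a block before fertilization removes them. A claim of independence therefore needs that earlier block.

In the outcome you describe, the gene disappears, so the block has been early and strong enough to reveal the requirement. Your irradiated uninjected siblings show that light alone does not explain the loss, and your unirradiated injected siblings do the same for injection and the unreleased reagent.

Carry out the experiment as designed. Compare the released embryos with each control at both stages, and present the in situs beside the qPCR values. Keep the claim to dependence, without using the release time to say exactly when the necessary protein is made, since any lag or leak extends production.

With that result, you need no additional pre-fertilization group for this conclusion. Write that the gene's expression requires β-catenin.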